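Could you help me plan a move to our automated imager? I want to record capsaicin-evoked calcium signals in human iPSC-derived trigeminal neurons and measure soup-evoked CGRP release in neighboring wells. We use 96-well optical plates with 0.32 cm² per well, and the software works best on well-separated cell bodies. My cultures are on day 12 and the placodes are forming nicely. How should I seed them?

Most people would first pick the placodes to get uncluttered images. That suits work on non-peptidergic nociceptors, but you would lose CGRP and much of the capsaicin sensitivity. The flat cells crowding your field probably provide the cue for the fate you need.

Keep them, and identify neurons afterward with a neuronal stain. In three days, harvest the dish in its entirety with Accutase and triturate gently to single cells. Dispense 64,000 into each Matrigel-coated well, which equals 200,000 total cells/cm². Your medium needs N2, B27 without vitamin A, 0.2 mM ascorbic acid, 20 ng/mL BDNF and 2 µM forskolin. Resist clearing the background with antimitotics unless you have tested their effect.

The underlying evidence is modest and the 96-well number is extrapolated, so also seed a lower and a higher density, then compare overgrowth and evoked release. Begin recording no earlier than day 55. Roughly half the neurons should respond to 10 µM capsaicin, and a 24-hour soup exposure should lift CGRP severalfold above forskolin-matched vehicle.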